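When is a new observation really something new?

In young mouse brains, fluorescent spots marking nerve terminals can wander. Someone comparing daily images records each displaced spot as a disappearance and a birth, exaggerating how quickly connections are replaced.

In wildlife surveys, an animal calling outside a plot is sometimes placed inside it. Accept every record, and repeated visits gradually populate vacant plots, making the species seem more widespread than it is.

Each tally absorbs false events because ordinary cases are never checked.

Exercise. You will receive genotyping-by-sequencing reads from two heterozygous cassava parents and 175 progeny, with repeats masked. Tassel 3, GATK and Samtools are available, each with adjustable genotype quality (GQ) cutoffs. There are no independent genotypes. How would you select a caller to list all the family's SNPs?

Solution. Because one deviant reading creates an entry, errors across a vast unvarying background will lengthen the list. Monomorphic sites match the persisting spots and vacant plots, and false heterozygotes make them appear variable.

Tassel 3 at GQ ≥99 can, on limited evidence, yield about thirty times more spurious SNPs than GATK at ≥20. Shared, segregating markers conceal this. Classify all sites with 80% call rates or better:

| Heterozygosity | Minor allele frequency | Errors to count |
|---|---|---|
| <0.2 | Any | All minor-allele calls |
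| 0.2–0.8 | ≤0.37 | Minor-allele homozygotes, inconsistent parents |
| 0.2–0.8 | >0.37 | Homozygous parents |
| >0.8 | Any | Homozygous progeny, heterozygous parents |

Repeat across GQ cutoffs. Plot first-row and middle-row errors separately against the number of middle-row calls, and select the caller by its errors at equal yield.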